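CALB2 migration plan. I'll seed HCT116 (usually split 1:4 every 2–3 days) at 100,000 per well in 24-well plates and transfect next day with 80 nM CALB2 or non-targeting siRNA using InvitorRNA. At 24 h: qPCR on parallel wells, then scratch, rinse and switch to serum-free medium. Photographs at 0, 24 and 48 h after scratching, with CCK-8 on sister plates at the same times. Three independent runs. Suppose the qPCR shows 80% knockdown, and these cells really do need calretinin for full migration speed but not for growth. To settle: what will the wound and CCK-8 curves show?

The obvious expectation is slower wound closure with CALB2 siRNA and overlapping CCK-8 curves.

That could fail if the knockdown wore off, since the qPCR is at 24 h and the last photograph is 72 h after transfection. However, siRNA silencing in dividing cells typically lasts roughly four to seven days. My splitting schedule implies a doubling every 24–36 h, so there will be at most two or three divisions, and probably fewer once serum is removed. Starting from 80 nM and 80% knockdown, that is unlikely to restore much expression. Protein also lags behind mRNA, so calretinin should be lowest around 48–72 h, just when I am measuring closure. A little late recovery would not erase the distance already lost.

The expectation holds. Both wounds will narrow, but the knockdown wound should be wider at 24 h and further behind at 48 h. The CCK-8 curves should run together, rising only modestly without serum, consistent with slower migration and unchanged growth.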